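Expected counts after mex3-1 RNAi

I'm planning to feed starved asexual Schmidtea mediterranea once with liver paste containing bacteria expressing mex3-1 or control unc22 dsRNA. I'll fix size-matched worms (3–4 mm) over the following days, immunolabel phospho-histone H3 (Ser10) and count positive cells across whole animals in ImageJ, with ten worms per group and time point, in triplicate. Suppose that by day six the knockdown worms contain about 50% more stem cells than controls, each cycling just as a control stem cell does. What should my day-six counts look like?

Phospho-histone H3 (Ser10) labels cells from late G2 through mitosis, so a fixed worm gives you a snapshot of the cells in that short window. Stem cells are essentially the only dividing cells in an asexual planarian, so the count is the number of stem cells multiplied by the fraction of them in that window.

A higher count could also arise from cells stalling in mitosis, since they would stay labelled for longer without dividing more often. That would require the knockdown to change the timing of the cycle. You have specified that each stem cell cycles just as a control cell does, so the labelled fraction is the same in both groups and the count follows the size of the pool.

Feeding starved worms causes a burst of mitosis, but both groups get the same meal at the same time, and the burst should have largely subsided by day six. Size matching keeps the whole-animal totals comparable, and dividing by body area will remove some of the remaining spread between 3 and 4 mm worms. Thirty animals per group across three replicates should be enough to see a difference this large.

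Your day-six mex3-1 worms should therefore average about 1.5 times as many positive cells as the unc22 controls, with some overlap between individuals. If controls averaged 200 per worm, for example, you would expect about 300.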